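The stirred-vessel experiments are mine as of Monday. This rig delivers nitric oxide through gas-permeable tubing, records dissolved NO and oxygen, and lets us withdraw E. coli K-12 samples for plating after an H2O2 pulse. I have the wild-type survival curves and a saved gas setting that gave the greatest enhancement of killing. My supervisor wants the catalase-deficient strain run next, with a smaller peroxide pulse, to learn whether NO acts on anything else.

The saved setting is a dose chosen in cells that had catalase, so I need to choose it again. Respiration shuts down at low NO, promoting iron reduction and Fenton damage. Inhibiting catalase takes considerably more. NO also protects against peroxide, and once catalase is gone, that protection can cancel the respiratory effect. Delivering NO through tubing does not change this. Turning down only the peroxide could make a real pathway disappear from my counts.

1. I will use exponential mutant cultures, holding medium, pH, temperature, density, stirring and oxygen supply constant.
2. I will find a peroxide pulse that roughly stops growth, starting at 0.5 mM.
3. Most importantly, I will raise NO from zero until oxygen consumption just stops. A cell-free run will show how much oxygen the NO delivery itself removes. This low setting gets tested with peroxide first, even if it performed poorly in wild type. The usual starting dose with DEA NONOate is 0.06 mM, but that is not a dissolved NO concentration I can enter into the controller.
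4. I will cross zero NO, my threshold, about 2.5 and five times that level, and the saved setting with 0, 0.25, 0.5 and 0.75 mM H2O2.
5. After 45 minutes, I will dilute samples into catalase and plate them, repeating with independent cultures.
6. Using survival relative to untreated cells, I will plot I = log10[S(both) / (S(NO) × S(H2O2))] against NO exposure. Negative means sensitization and positive means protection. The curve may dip and then return to zero.
7. If low NO sensitizes, I will test a derivative also lacking flavin reductase, Fre, which should lose most of that response.

The evidence behind this comes from one background and medium at unphysiologically high peroxide, and the protective mechanism is unproven. My grid will check whether it holds in this vessel. Only an absence of sensitization throughout would justify reporting no other detectable target.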